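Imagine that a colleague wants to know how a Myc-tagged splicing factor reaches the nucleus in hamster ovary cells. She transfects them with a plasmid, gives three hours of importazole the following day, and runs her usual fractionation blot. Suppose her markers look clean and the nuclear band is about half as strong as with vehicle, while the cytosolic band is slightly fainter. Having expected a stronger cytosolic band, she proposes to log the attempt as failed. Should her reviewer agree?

The reviewer should ask her to keep the blot. In transiently transfected human cells, this drug can reduce a tagged protein in both fractions even when it is hindering import. The reason is unknown and findings vary among laboratories, so she should test whether her hamster cells behave that way.

The informative comparison is between the factor's own two losses. After correcting nuclear bands to lamin A and cytosolic bands to GAPDH, she should calculate drug over vehicle for each, then divide the nuclear figure by the cytosolic one. An even decline would give one. Her bands point to something lower, which is promising but incomplete.

She still needs three independent runs that include a Myc-tagged protein that stays outside the nucleus. Each needs viability counts and whole-lysate blots of both constructs, as the added protein may not mirror hers. A rising or divergent total calls for normalizing to the factor's own total and confirming by imaging. With similarly reduced totals, she should conclude that import is impaired only if the quotient repeatedly falls below one without a similar nuclear loss in the control.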